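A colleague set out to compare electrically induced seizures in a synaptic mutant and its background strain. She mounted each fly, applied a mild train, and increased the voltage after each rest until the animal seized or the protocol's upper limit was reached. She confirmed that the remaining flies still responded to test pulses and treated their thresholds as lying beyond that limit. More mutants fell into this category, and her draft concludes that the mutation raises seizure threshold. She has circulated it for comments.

Records like these come from stimulating the same animal repeatedly, so every fly tested at the upper limit has already experienced all the weaker trains. It can finish without seizing because its threshold was always high, or because those trains protected it. Such protection can apparently persist through five-minute rests and be stronger in one genotype. Her design cannot distinguish the two, and test pulses show only that the preparation works.

I recommend one further experiment. She should allocate unstimulated flies from both strains randomly to her original ladder or to one that opens well above the voltage at which responders typically seized. The upper limit and other settings should stay the same. She should then compare the share of each strain that seizes under each ladder.

If mutants seize less under both, lower baseline susceptibility is supported. If the gap closes with the stronger opening, the draft should describe schedule-dependent resistance and drop the censored thresholds. Delaying an additional high-start group to match time on the mount would separate waiting from stimulation. The effect rests on sparse evidence and may be absent in her strains, which this experiment would help establish.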